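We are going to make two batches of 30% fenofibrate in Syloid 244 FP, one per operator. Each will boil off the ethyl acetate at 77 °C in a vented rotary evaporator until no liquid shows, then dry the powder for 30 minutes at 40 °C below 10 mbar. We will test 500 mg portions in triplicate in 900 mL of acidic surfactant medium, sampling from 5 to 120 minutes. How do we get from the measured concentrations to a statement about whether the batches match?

A release curve arises as drug leaves the silica and enters a known volume of stirred medium. Each sample records how much is dissolved at that moment, which depends on how the powder was made as well as on what it contains.

For this formulation, release is slowed when the bulk solvent is taken off at 40 °C under vacuum. Your operators remove it by atmospheric boiling, and use vacuum only on powder with no visible liquid left. That is the right order, so the preparation stands and the ordinary calculation applies.

First, find the dose. A 500 mg portion at 30% loading holds 150 mg fenofibrate.

Second, convert concentration to mass. A concentration C in mg/mL, in 900 mL, represents 900C mg. The percent released is therefore 100 × 900C/150, or 600C. If you withdraw samples and replace them with fresh medium, add the drug removed in earlier samples to the mass before dividing by the dose.

Third, average the three vessels at each time, giving A for one operator and B for the other. Keep any late values that lie below an earlier peak, because dissolved drug can come out of solution again under non-sink conditions.

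Fourth, reduce the gaps to one number. Positive and negative differences would cancel, so square them before averaging. For n sampling times, D = Σ(A − B)²/n.

Fifth, put D on the conventional scale, f2 = 50 log10[100/√(1 + D)]. Identical curves have D = 0, so f2 is 100. A constant gap of ten percentage points gives D = 100 and an f2 of almost exactly 50, which is where the usual threshold comes from.

Make both batches as planned. Report them as similar if f2 is 50 or more, and as different if it is lower.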